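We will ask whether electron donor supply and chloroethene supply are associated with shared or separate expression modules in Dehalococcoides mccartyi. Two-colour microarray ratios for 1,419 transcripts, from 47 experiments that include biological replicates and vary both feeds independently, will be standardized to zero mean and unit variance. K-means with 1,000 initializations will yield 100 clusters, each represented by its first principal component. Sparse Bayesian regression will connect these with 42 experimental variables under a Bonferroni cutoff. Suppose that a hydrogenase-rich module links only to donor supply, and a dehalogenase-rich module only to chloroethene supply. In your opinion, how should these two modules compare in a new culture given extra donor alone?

The hydrogenase-rich module should shift with the extra donor, while the dehalogenase-rich module should stay close to its level in a matched control culture. If the fitted association is positive, hydrogenase transcripts should rise. Check the gene loadings before assigning that direction, because the sign of a principal component is arbitrary.

The design supports this prediction because the two feeds were varied independently. Had they always risen together, the regression could have credited either one with the other's effect. Here each has its own variation across 47 experiments, and each module follows a different feed. The Bonferroni cutoff makes a chance link unlikely, although a weak response can fall below it, so the expectation for the dehalogenase module is little change, not exactly zero.

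One might wonder whether reducing 1,419 transcripts to 100 profiles blends unlike genes and hides their responses. That would matter if the clusters were broad mixtures, but they average only about 14 transcripts, grouped precisely because their standardized profiles are similar. The first principal component should represent such a group well, and 1,000 initializations guard against a poor partition. Mixing unrelated genes would also tend to weaken or blur associations, whereas these two modules each retain a clear, distinct link. An individual gene may depart from its module without changing the prediction for the module as a whole.

For the new culture, hold chloroethene feed constant, raise the donor within the range already studied, and sample at a comparable time after feeding. Score both modules using the original scaling and loadings. A clear change in the hydrogenase score alongside a nearly steady dehalogenase score would support the interpretation that the two supplies are associated with separate expression modules.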